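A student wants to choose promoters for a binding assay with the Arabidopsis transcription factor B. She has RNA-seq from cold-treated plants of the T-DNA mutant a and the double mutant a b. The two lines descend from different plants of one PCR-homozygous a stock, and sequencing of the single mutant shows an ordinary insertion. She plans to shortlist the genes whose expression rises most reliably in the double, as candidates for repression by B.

Transcript abundance is roughly gene copies times output per copy. Her expression ratio therefore isolates regulation only if copy numbers match. Insertion PCR cannot establish that: two founders with identical bands can differ by a large adjacent duplication, which could roughly double neighbouring transcripts without changing routine growth. The single mutant's sequence cannot clear the double.

Before shortlisting, she should assemble the locus from each line's own long reads and divide depth across several hundred flanking kilobases by the genome-wide median. A block near 2 instead of 1 marks candidates whose rise may reflect dosage.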